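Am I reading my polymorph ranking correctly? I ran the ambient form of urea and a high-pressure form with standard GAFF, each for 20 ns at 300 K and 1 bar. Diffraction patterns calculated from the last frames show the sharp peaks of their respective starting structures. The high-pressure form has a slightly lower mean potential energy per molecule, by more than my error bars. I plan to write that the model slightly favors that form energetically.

Your reading is right. Such comparisons mislead when a supposed polymorph has become amorphous while keeping a plausible energy. Expect that for ambient urea with LigParGen's version of OPLS-AA, probably because its charges far exceed the tabulated ones. You used GAFF, and your sharp final peaks show that both crystals survived, so you are comparing real polymorphs.

Report the difference in mean potential energy per molecule with its uncertainty, noting that it is not a free energy. A slight preference for a high-pressure form is expected from standard GAFF.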